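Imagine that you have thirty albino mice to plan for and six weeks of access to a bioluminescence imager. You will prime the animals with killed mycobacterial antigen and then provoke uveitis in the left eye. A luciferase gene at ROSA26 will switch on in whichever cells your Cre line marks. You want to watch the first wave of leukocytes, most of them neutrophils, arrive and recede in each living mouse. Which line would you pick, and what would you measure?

Many of you will have picked a neutrophil driver, S100A8-Cre. In these animals, however, it does not reliably make the inflamed eye brighter than the healthy one during the acute phase. The neutrophils are there, and your images can still miss them. The line to pick is LysM-Cre, which gives a modest difference that crests around the second day.

Why does the closer match do worse? We know that bare skin in the S100A8-Cre line glows before induction, and that may drown out the eye. It is also possible that neutrophil oxidants and proteases disable luciferase. The cause remains open.

Now for the procedure. Never inject the right eye. Make some of your thirty mice shams, primed like the others but given 1 µl of PBS in the left vitreous, because uveitis is not the only source of unequal eyes. Image before induction, on days 2 and 7, and every week afterward. Each time, give luciferin, let ten minutes pass, and take three or four exposures of three minutes.

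You will see plenty of background, and it will vary. So divide left eye flux by head fur flux, do likewise for the right, and subtract right from left. Compare that with your baselines and shams. This arithmetic does the job, though it is not proven best, and it cannot salvage the neutrophil line.

Be careful about what you claim. The light is relative and comes from a broadly myeloid reporter, so use Ly6G flow cytometry for the neutrophil percentage. Contrast vanishes at about five weeks while mild inflammation lingers.

What if you already own S100A8-Cre mice? Try several induced animals and shams at baseline and day 2, with optical coherence tomography to confirm disease. This tells you only whether the line detects inflammation. Unless normalized contrast consistently clears both baseline and sham differences, put your effort into LysM-Cre.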